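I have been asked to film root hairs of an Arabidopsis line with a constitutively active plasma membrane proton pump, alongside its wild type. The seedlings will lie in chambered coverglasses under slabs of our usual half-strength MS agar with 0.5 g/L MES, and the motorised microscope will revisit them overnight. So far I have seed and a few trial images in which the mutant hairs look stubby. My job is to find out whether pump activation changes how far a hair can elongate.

Nothing flows through these chambers, so the acid a root releases stays in the slab. Our MES is only about 2.5 mM, too little to hold the pH against an activated pump, and even wild-type hairs are shorter around pH 5.0. The mutant could be cutting its own hair growth short by acidifying the agar. With more buffer, its hairs might be the longer ones. I therefore need 10 mM MES slabs alongside the usual ones.

For a litre, I will dissolve 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES, counting any MES already in the salts. I will adjust to pH 5.7 with KOH, bring to volume, add 8 g agar and autoclave. That takes more KOH than usual, and these lines are sensitive to high potassium, so I will match potassium in the standard batch.

Both genotypes go under both kinds of slab. Extra wild type goes on a series from pH 5.7 to 5.0 to show what acidity does alone.

I will image everything at three days old and follow about ten hairs per genotype on each medium until they stop, allowing eight to ten hours. A hair can grow quickly and still end up short, so I need both rate and duration. Still images will supply several hundred final lengths per group, with chambers as replicates.

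Then I will calculate mutant minus wild-type length on each medium and test the genotype-by-buffer interaction. A deficit that vanishes or reverses at 10 mM points to medium acidification.

Spare seedlings can confirm acid release on 0.006% bromocresol purple plates at pH 6.5, which turn yellow near 5.2. Since 10 mM is only a working concentration, I will try more if those slabs still acidify, checking that wild type grows normally. Even longer hairs would not prove wall loosening, because pH also affects nutrient uptake.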